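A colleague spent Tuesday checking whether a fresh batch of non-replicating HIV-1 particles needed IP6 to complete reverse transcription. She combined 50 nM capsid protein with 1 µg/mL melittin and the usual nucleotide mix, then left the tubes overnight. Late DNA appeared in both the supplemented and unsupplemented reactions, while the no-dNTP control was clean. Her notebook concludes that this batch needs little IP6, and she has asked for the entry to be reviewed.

Such data can arise when melittin admits nucleotides but leaves the core protected, perhaps by lingering membrane. This can happen below about 2.5 µg/mL at her input, although the evidence is limited. Her clean control excludes plasmid carryover but leaves this possibility open. She should repeat both conditions at 10 µg/mL, within a series spanning 1–20. Losing late DNA only without IP6 would implicate inadequate disruption. She should judge the batch where the ratio of late copies with IP6 to those without levels off high and supplemented synthesis stays strong.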